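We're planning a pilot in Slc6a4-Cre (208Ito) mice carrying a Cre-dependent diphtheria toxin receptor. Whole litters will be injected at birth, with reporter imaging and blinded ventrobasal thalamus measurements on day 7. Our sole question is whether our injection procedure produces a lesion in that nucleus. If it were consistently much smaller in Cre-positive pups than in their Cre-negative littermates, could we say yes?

Best answer. Biased outlining is the obvious concern, but your blinding deals with that.

You are also viewing a driver's reach a week after acting on it, which can conceal other affected populations. This line faintly labels cortical layer 6 at birth, though no longer on day 7, and about half of that layer's Tbr1-positive neurons are lost, probably directly. That misleads people when they attribute a downstream effect to thalamic loss alone.

Your question makes no such attribution. You are measuring the nucleus itself and asking whether the procedure damages it. Layer 6 may well be depleted too, but that cannot make a shrunken nucleus intact. So yes, compare ventrobasal size between genotypes on day 7 as planned, and take a clear reduction as your answer.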